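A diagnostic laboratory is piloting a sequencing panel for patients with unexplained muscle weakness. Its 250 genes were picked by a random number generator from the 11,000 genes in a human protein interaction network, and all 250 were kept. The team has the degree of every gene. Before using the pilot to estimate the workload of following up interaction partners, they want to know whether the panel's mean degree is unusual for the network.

Start with how a gene set acquires its mean degree. Group genes by their full combination of functional annotations, c. Let p(c) be the set's share in each group, and m(c) that group's mean degree across the network. Then

set mean = Σ p(c)m(c) + r,

where r is the average departure of the chosen genes from their group means. Writing q(c) for the network's shares and subtracting gives

set mean − network mean = Σ [p(c) − q(c)]m(c) + r.

For genes selected because they cause disease, the sum can be substantial, since they concentrate in functions with distinctive connectivity. Isolating r then requires non-disease controls with the same functional composition, approached by iterative swapping.

Here, a random number generator made the selection. The expected p(c) therefore equals q(c), and uniform sampling reproduces any chance imbalance. The ordinary test is right.

Draw 1,000 sets of 250 genes uniformly from all 11,000, without replacement within each set. Calculate their mean degrees. The two-sided p value is the fraction lying at least as far from the network mean as the panel does.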